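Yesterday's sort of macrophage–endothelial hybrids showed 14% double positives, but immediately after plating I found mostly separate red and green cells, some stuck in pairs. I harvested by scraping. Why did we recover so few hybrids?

Most of your 14% were probably doublets, with a red and a green cell passing through the laser together and separating afterward. Scraping releases clumps, macrophages stick tightly to endothelium, and the pairs you saw fit that explanation. True hybrids would not split into separate colors within minutes.

For the next sort, I'd change these things:

- Lift with Accutase for 10–15 minutes at 37°C and pipette gently. Check the plate afterward, since hybrids may be among the last cells to detach, and use trypsin on any remaining.
- Keep cells cold in calcium- and magnesium-free PBS with 1% BSA and 2 mM EDTA, at around 2 million per mL, and filter just before sorting. If the suspension is stringy, treat with DNase in magnesium-containing buffer before adding EDTA.
- Gate singlets on both forward and side scatter pulse shape. Hybrids are large, so check what a tight gate discards.
- Use purity mode, a low event rate and a 100 or 130 µm nozzle, which also protects fragile hybrids.

Two smaller contributors are possible. Scraping creates fluorescent debris that sticks to cells of the other color, and it can preferentially kill large fused cells. Gentler harvesting and a viability dye help with both.

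The quickest test is to grow the two types separately, mix them at harvest and process them alongside the co-culture. Any double positives there are artifacts, although this underestimates conjugates formed during culture. Before collecting the full sample, sort a few hundred events onto a slide and look. You want single cells with both colors throughout, whereas colored puncta suggest phagocytosis. If a single-color test sort is also impure, have the operator check the drop delay.

Expect the real frequency to be much lower, perhaps 1% or less, and scale up accordingly. If pairs persist, replate overnight and sort again. Also image an undisturbed well, because if hybrids are absent there, the fusion conditions need work first. Serum can suppress macrophage fusion with rodent lymphatic endothelium, so in that case try overnight attachment in serum, then five days in serum-free DMEM with 1% BSA. Other endothelia may differ, so compare with your usual medium and check viability.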